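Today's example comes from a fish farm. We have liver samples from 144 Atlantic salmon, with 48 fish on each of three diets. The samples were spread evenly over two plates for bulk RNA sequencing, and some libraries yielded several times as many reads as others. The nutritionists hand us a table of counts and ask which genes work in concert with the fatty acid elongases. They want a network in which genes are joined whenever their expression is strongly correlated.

The usual approach is to divide each fish's counts by a size factor and start correlating, and its flaw is that many genes are not proportional to that factor. On log scales, division subtracts one from every gene's slope. A slope of 1.4 leaves 0.4. A flat gene ends up at minus one, so we have introduced a trend ourselves. Genes tilted alike now look like partners, and true partners tilted oppositely can look unrelated. This can happen within one plate, and with spotless leading principal components.

So we question every gene. Call the log total of filtered raw counts L, and find each normalized gene's Spearman correlation with it. Roughly 95% belong within two over root n of zero, which here is ±0.17. Examine both ends of the histogram. For any pair you care about, plot both genes against L and see whether the correlation changes when L is held fixed: (rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)]. If all is quiet, ordinary scaling will do.

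Suppose it isn't. Then each gene needs its own adjustment, which RUV-III provides. Return to the log raw counts, Y, with fish in rows. Split the fish by diet and plate, requiring at least twelve per group. In each, make one pseudo-sample by averaging the three biggest libraries and another from the three smallest. Their difference should be mostly technical. Centre each pair on its mean, stack them all, and call the first k right singular vectors α.

Next, choose control genes that feel the technical variation but hardly respond to biology, beginning with housekeepers. With Yc their centred counts and αc their columns of α, calculate W = Yc·αcᵀ(αc·αcᵀ)⁻¹. Build your network from Y − Wα.

Keep k as low as removes the dependence while diet effects and familiar pathways survive. Remember that biology entangled with library size can disappear too. Examine cell composition separately, and confirm key links by another assay.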